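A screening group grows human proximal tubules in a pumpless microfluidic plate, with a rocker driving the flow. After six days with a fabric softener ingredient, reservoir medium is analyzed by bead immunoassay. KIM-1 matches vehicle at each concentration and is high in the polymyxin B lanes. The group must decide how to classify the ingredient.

Bead signal requires three events: compound reaches cells, cells are injured, and that injury provokes KIM-1 shedding. Baseline signal follows if any one fails. Polymyxin B establishes this chain only for itself. Limited evidence shows that another chemical can leave KIM-1 unchanged tenfold above a cell-killing concentration.

The first two events therefore need their own measurements. Stain all lanes with calcein AM, ethidium homodimer-1 and Hoechst, and calculate percent viability as 100 × (nuclei − dead cells) / nuclei. Verify delivery by LC–MS/MS of fresh medium, spent medium and lysates. Classifying the ingredient as causing no detectable injury requires both vehicle-level viability and demonstrated exposure.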